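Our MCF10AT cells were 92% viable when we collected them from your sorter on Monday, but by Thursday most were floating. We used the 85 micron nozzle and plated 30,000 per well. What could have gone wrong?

My best bet is sorting stress causing delayed death. Viability at collection only shows that membranes are intact, and these fairly large cells can be damaged through an 85 micron nozzle. Next time, use the 100 micron at about 20 psi with a low flow rate, collect into complete medium and plate promptly, since hours in suspension also encourage anoikis.

Sparse plating comes next if those were six-well plates, where 30,000 is only about 3,000 cells per square centimetre. Put that number in a 24-well or 48-well instead, ideally with half filtered conditioned medium.

The other candidate is poor attachment from harsh dissociation or the medium. Stop digestion as soon as the cells detach, spin out the sheath fluid and EDTA, and confirm that the plates are tissue culture treated and the medium has horse serum, EGF, insulin, hydrocortisone and cholera toxin.

To separate these, plate unsorted, stained but unsorted, and sorted cells at two densities, and look the next morning. If only sorted cells fail, blame the sort. If stained cells also fail, suspect handling, and if everything fails, check dissociation, medium and plates. Rescue in denser wells points to seeding.

Should recovery stay poor, try collagen coating and 10 micromolar Y-27632 for the first 48 hours. Keep feeding Monday's wells, as the attached survivors may still grow out.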